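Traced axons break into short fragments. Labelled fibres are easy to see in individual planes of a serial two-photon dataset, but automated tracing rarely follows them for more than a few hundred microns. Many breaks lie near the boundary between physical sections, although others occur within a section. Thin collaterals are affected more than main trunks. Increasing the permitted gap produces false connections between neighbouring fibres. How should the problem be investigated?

The likeliest problem is a discontinuity between physical sections, with weak signal explaining the additional breaks in thin collaterals. Keep the permitted gap small and inspect the data before tuning the tracer.

Choose about 50 breaks and view them in raw tiles and in xz and yz reslices. Also plot all fragment endpoints against depth within the section and position within the tile. The patterns should separate four causes:

- If neighbouring fibres all jump sideways together at a boundary, the sections are misregistered. Align the last plane of each to the first of the next, using local warping only if translation fails. Breaks at tile edges call for better stitching and distortion correction.
- If fibres fade in the deepest planes and return in the next section, signal is falling with depth. Normalising each plane helps where they remain visible. Otherwise, increase power with depth, cut thinner or index-match the tissue.
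- If oblique fibres jump along their own directions, tissue is missing or duplicated in the stack. Check plane count and spacing against cut thickness, start below the damaged surface, and acquire 10 to 15 µm of overlap for alignment.
- If thin fibres break at all depths, suspect coarse z sampling or a strict threshold. Fine axons generally need steps of 1 to 2 µm. If you can follow them by eye, try a tubular filter with hysteresis thresholding, or retrain the tracer on faint examples.

Test one change at a time on a small, manually traced volume spanning several cuts, counting false joins as well as breaks. Only then link the remaining fragments, requiring agreement in direction and calibre as well as proximity, and review branch points by hand.

If the tissue between planes was never imaged, software cannot reliably recover those connections. Use this dataset for main trunks and projection density, and trial finer, overlapping stacks on spare tissue before the next specimen.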